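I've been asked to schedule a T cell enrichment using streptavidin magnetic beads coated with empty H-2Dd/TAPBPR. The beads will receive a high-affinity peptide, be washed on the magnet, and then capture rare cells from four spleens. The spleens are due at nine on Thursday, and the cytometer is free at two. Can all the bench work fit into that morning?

The timetable hangs on one bound molecule giving way to another. When the outgoing one loosens the site that the incoming one needs, the handover can be slow, and rinsing carries off only what has already left.

My magnet would pull down attached TAPBPR along with the beads. Incompletely loaded beads might capture fewer cells, and I'd underestimate the population. That is an extrapolation, but H-2Dd tetramers do keep TAPBPR after an hour with strong peptide and exhaustive washing, and their staining EC50 is roughly 2.5 times higher.

I'll therefore begin on Tuesday, adding a tenfold molar excess of peptide over H-2Dd and leaving it overnight at 4 °C. On Wednesday I'll wash, then boil an aliquot for SDS-PAGE beside no-peptide beads. The TAPBPR band at 45–50 kDa should be missing. If it isn't, I'll extend loading and check again before Thursday's harvest.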